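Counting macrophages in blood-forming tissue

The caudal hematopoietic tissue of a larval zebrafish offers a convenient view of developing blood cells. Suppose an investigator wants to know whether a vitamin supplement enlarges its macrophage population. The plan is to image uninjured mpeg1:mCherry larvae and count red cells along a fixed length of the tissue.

Red cells are not necessarily macrophages. At six-hour tail wounds, neutrophils carrying this reporter inflate the count, forming about a seventh of labeled cells when neutrophils are also marked green. Double-colored cells occur in blood-forming tissue too, but their frequency and identity need checking there.

Add mpx:GFP, and look in individual slices for cells uniformly filled with both colors. Confirm by timelapse that they are faster, rounder and less meandering than red-only cells. Once that is established, assign them to the neutrophils and judge the supplement by the red-only count.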